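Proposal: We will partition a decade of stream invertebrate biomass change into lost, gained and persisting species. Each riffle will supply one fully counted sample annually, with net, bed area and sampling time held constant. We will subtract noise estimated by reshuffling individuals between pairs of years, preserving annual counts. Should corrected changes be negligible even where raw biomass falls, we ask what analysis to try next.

Review: Most readers would worry about drifting effort, but your fixed net, area and time dispose of that. My concern is that the yardstick for randomness shares a trend with the observations. Two quantities that fall together show little difference, however far they fall. Preserving annual counts forces the shuffled riffles to lose animals just as the real ones do, and pooling adds real turnover to the supposed noise. A negligible remainder could therefore conceal a badly depleted stream.

I would replace this correction from the outset with one made within sampling events. Divide each sample's individuals randomly into A and B, with A's count drawn from a Poisson distribution centred on half the total. Use the partitions of A against B and B against A as lag zero. Follow A to A and B to B across years, and regress each component on lag, including those controls.

The limited evidence that halves match field replicates comes from small suction-sampled grassland plots. Patchy streambeds may be noisier, so budget for duplicate samples at several riffles, halve those too, and check that differences between duplicates are no larger.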